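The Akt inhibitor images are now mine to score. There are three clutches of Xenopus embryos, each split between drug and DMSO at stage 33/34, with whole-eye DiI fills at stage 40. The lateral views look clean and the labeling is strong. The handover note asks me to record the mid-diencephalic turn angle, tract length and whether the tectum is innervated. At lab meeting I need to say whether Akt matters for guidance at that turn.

What would those scores show if many axons quit at the turn and the remainder carried on? All three could be normal. I need tract narrowing as my primary outcome.

First I'll use pilot controls to settle landmarks, tract edges and the far limit of measurement. Then, with filenames scrambled, I'll take W1 perpendicular to the tract at the turn and W2 at the widest point past it. I'll compare W2/W1 with DMSO siblings, which should sit around 1. An innervated tectum is no reason to skip a brain. Reaching the turn without passing makes W2 zero, whereas never reaching it goes in a separate tally.

Angle, straying and loose bundling keep their own columns, since a whole tract could head the wrong way at full width.

Width is only a proxy, and I know of no direct comparison with angle, so I'll verify any drop by eye. Did W2 shrink, or did W1 swell? Do axons actually end at the turn? If endings are strung along the route, I'll request older embryos to test for slow growth. Bath treatment also leaves open whether the drug acts on axons or their surroundings.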